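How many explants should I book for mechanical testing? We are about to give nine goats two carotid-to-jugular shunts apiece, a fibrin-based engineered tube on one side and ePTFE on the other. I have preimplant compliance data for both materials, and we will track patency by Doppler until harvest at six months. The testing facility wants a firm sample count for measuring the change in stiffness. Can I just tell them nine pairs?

Revisit the surgery before booking, because some goats may never reach harvest. Both materials can constrict the jugular outflow, and losing drainage on both sides can cause brain edema around the first month. Use one shunt per goat, keeping the other jugular intact: eighteen animals plus normal spares. If pairing is essential, provisionally allow for losing a third, so 9/(1 − 1/3) rounds up to fourteen. Scan both veins weekly, and take bilateral narrowing straight to your vet even with good flow. Evidence is slim and varies by lab, so verify losses in a small starting cohort.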